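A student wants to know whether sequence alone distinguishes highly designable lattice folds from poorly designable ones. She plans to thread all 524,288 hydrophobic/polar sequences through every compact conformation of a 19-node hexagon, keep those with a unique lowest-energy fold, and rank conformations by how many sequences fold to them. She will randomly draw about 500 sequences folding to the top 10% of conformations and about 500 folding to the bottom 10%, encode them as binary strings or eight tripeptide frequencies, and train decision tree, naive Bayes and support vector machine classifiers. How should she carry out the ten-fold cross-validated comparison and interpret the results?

I first wonder whether about 500 sequences per class can represent the enumeration. Because she draws them randomly from defined pools, they should. With 1,000 held-out predictions, the sampling error in accuracy is roughly one to two percentage points. More training data might improve a classifier somewhat, but with only 19 bits or eight frequencies as inputs, this sample should reveal any substantial signal. Its size matters mainly if she tries to rank nearly tied methods.

I also think about relatives. Sequences adopting the same conformation often resemble one another, so a classifier could gain accuracy by recognising a family seen in training. To explain the whole result, a few families would have to dominate the sample. The hexagon has thousands of compact conformations and she is sampling across whole deciles, so I expect a modest contribution. Random splitting still validly measures prediction for new sequences from these pools, and keeping each conformation's sequences together tests the further claim of predicting unseen folds.

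I would have her define the deciles among conformations with at least one folding sequence, sample without replacement, and use the same ten stratified partitions for every classifier and both encodings. Any tuning belongs inside the training portion. She should report held-out accuracy, recall for each class and ROC area against a chance accuracy of 50%, adding the conformation-grouped result, with chain reversals kept together, if she wants to claim generalisation to new folds.

Accuracy clearly above chance would show that sequence alone carries information distinguishing these two designability extremes in this lattice model. Success with tripeptide frequencies would mean that composition and short local patterns carry signal, while an advantage for binary strings would point to position or longer patterns. I would treat differences of a point or two as ties, and would not extend the accuracy to intermediate folds or real proteins.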